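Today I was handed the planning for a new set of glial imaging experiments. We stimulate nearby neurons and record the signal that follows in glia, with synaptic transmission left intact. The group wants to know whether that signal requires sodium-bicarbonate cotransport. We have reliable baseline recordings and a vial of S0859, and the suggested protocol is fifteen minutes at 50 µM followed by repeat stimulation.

I would rather build this around transporter deletion or knockdown. Our signal may depend on GABA-A receptors, and a few minutes in 50 µM S0859 can abolish their responses even though glutamatergic currents survive. The glia could simply be reporting a different pattern of neuronal activity.

For the genetic experiment, I will verify impaired pH recovery, check resting conditions and confirm that GABA-A conductance is preserved. Only then would a changed glial signal support transporter involvement. Any drug effect remaining in a knockout would not require that isoform, though others might contribute.

If we use the vial, I must test our own tissue, since the block is documented only thinly, in culture. I will record whole-cell responses to focal isoguvacine in tetrodotoxin before, during and after treatment, controlling chloride and pH. The current-voltage slope gives g, and 1 − g_drug/g_baseline gives the fraction lost. Should that exceed vehicle rundown, I will image with gabazine adjusted to the same loss. A matching glial change would mean the receptors alone could explain the drug result.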